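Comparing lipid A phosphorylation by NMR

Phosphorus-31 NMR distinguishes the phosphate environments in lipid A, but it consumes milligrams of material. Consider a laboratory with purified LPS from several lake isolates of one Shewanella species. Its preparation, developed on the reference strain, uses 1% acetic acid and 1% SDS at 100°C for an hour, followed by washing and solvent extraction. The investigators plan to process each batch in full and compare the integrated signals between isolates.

The integrals describe only what reaches the tube. Uncleaved LPS is largely discarded during extraction, and members of one species can differ considerably in how readily they cleave. Core differences are suspected, though the evidence is slight. Each new isolate therefore needs a pilot before its batch is committed.

Treat a small portion alongside the reference strain, and compare equal treated and untreated amounts by SDS-PAGE with silver staining. Follow the O-antigen ladder or, for rough LPS, the intact band. Cleavage is adequate when this signal falls below that of a tenfold dilution of untreated material.

Where it does not, double the acid and detergent to 2% each and examine hourly aliquots through four hours at 100°C. Repeat at 4% if required. Scale up the least severe condition that works for each isolate, and report it.

Verify any strengthened protocol by hydrolyzing an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours and comparing spectra. Because both treatments could remove phosphate, also examine the reference strain after standard and stronger hydrolysis.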